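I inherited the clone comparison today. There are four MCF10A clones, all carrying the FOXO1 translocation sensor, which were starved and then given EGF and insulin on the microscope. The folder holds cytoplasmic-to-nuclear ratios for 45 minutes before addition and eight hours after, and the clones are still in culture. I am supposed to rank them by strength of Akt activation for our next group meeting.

My first thought is to rank the peaks, but what would I be ranking? With these cells and this stimulus, the sensor takes about an hour to become specific for Akt. Other kinases probably contribute before then, though their identity is unsettled. A clone could come first because of export unrelated to Akt, and subtracting its baseline would leave that export in the score.

For now, I'll take each cell's median ratio from 90 to 480 minutes, subtract its prestimulation median, and compare clones on that. I'll cut dividing cells' traces 75 minutes before the mitotic dip.

To trust that window, I need another plate. Each clone gets an unstimulated well and three stimulated wells, pretreated with vehicle, MK2206 or ipatasertib. At every frame, I'll divide the median rise under each drug by the median rise under vehicle. Scoring can begin once both fractions stay near zero in every clone. I should expect an early bump even with working drugs, followed by suppression.

If the clones all crowd against one ceiling, I'll need a weaker stimulus before calling a tie.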